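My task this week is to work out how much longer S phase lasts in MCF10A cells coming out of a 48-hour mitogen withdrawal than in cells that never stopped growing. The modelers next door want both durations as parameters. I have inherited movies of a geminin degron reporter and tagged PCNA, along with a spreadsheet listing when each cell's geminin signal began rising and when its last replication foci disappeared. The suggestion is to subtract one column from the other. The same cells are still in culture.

These start times arise because APC/C-Cdh1 destroys the reporter throughout G1, and fluorescence builds once it switches off. My first column therefore records that switch. In cycling cells, replication begins at about the same time. In the first cycle after starvation, EdU is not detectable until roughly an hour later. Plain subtraction would count that hour as S phase in just one group and inflate the very difference I have been asked for.

I need a separate offset for each condition, which I will get as follows.

1. I will refit each onset, t0, with F(t) = a + b·t + c·max(0, t − t0) near the start of the sustained rise. The offset depends on the detector, so old and new movies must share it.
2. I will film fresh released and cycling wells side by side, pulse EdU for 10–15 minutes during the wave of entry, fix straight away, and pair nuclei with traces.
3. I will bin by time from onset to fixation, starting with 20–30 minute bins and aiming for more than 50 cells in each.
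4. I will read off d, for each condition, where median EdU passes the level of reporter-low G1 cells and stays there. It should be close to zero for cycling cells and agree between replicates.
5. I will calculate duration as end time − (t0 + d), and then compare the groups.

I also want single-cell EdU on a log axis, since a median can hide early starters. Very slow synthesis could escape detection altogether, so I will tell the modelers that these durations run from a population estimate of detectable synthesis.

If they need numbers sooner, I will take one hour off the released durations only and label that as an assumption. It rests on little evidence, and my own calibration should replace it. Replication stress might explain the lag, but that is unproven and the correction does not depend on it.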